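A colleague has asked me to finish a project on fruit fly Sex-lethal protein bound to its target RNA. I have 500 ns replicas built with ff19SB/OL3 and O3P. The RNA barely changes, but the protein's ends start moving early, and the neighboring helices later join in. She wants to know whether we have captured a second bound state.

Motion spreading inward from the termini in O3P is what catches my eye. That water can disorder an ff19SB protein, and quiet RNA doesn't clear it. I'll map fluctuations by residue and see whether those helices are melting before naming any state.

Then I'll look for the same conformation in two fixed-charge setups, ff19SB/OL3 with OPC and ff14SB/OL3 with SPC/E, which will supply our production data. Evidence is sparse, but OPC can shed contacts over microseconds despite a sound first 500 ns, so I'll log interface and any RNA tertiary contacts to the end.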